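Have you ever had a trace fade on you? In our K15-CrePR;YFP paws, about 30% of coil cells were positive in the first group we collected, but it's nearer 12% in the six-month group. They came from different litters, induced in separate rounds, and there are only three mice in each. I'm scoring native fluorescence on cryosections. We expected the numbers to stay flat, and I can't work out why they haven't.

My best bet is weaker induction in the second round, since RU486 delivery varies and the recombined reporter is permanent. Check the drug batch, dose and age at induction, and plot each mouse separately.

Next is lost signal, because native YFP suffers with fixation and storage. Stain spare sections from both groups together with anti-GFP and K8, then score blind as a fraction of K8-positive cells, which also corrects for how much duct and myoepithelium you sampled. If the gap closes, it was detection or sampling.

Real replacement by unlabeled cells is possible, but these groups can't show it. If the gap persists, induce one cohort together and randomize littermates to two weeks or six months, with about five mice each, freezing the blocks to stain side by side.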